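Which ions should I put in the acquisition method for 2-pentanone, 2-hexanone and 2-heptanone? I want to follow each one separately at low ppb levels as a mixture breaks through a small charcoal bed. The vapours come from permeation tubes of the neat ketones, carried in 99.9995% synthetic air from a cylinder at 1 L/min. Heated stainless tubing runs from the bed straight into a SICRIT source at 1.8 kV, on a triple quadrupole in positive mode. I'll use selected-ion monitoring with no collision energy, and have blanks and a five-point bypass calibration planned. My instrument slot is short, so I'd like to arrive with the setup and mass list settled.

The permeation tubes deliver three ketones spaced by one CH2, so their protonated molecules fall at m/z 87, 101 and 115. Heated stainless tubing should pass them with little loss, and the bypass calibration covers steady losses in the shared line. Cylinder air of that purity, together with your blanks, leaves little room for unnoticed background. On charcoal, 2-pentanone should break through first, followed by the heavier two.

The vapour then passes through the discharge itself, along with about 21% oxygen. It brings almost no water, since that grade holds a few ppm at most and the closed line excludes room air. Gentle protonation relies on hydronium and its water clusters, so will the ketones stay intact without them? Argument raises that doubt but cannot say which ions would take over. Experimental evidence, though limited, is that in gas this dry the source can transfer protons so energetically, probably from N2H+, that small ketones break apart without collision energy. Their protonated molecules can virtually vanish, and all three can give m/z 45, which would make separate curves unreliable.

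Monitor 87, 101 and 115, with humidified clean air added after the bed and bypass rejoin, so the charcoal stays dry. An empirical starting point is three quarters humidified flow and at least eight minutes of equilibration. Here that means bubbling 3 L/min through pure water, mixing it with your 1 L/min and venting the excess. Calibrate with this stream running to include the fourfold dilution. Before the first run, scan each ketone briefly to confirm that its protonated molecule is strong and m/z 45 is weak.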